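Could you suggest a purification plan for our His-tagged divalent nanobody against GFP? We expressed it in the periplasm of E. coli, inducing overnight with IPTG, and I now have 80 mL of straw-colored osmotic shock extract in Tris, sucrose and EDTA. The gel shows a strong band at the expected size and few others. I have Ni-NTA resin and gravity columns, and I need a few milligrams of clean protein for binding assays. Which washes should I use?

Most people would start with Ni-NTA and a low-imidazole wash, and that is the right choice here.

More can be needed when a nanobody is secreted by methanol-induced Pichia pastoris. That material can carry a tightly bound yellow pigment that survives imidazole and high salt even when the gel looks clean. The remedy there is an on-column wash with 20 column volumes (CV) of 1% lauryldimethylamine N-oxide (LDAO), followed by 30 CV without detergent. Your protein comes from the E. coli periplasm, so it has never met the source of that pigment. Adding LDAO would only give you a detergent to remove.

1. Clarify the extract by centrifugation and save a sample for a gel.
2. Dialyze it in the cold against 20 mM Tris, 150 mM NaCl, pH 8.0, with two buffer changes. This step matters most for your yield, because EDTA strips nickel from the resin.
3. Equilibrate about 1 mL of Ni-NTA in the same buffer. Load the extract slowly and keep the flow-through.
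4. Wash with 20 CV of buffer containing 20 mM imidazole to remove weakly bound host proteins.
5. Elute with buffer containing 300 mM imidazole, collecting about six fractions of 1 CV each.
6. Run the load, flow-through, wash and fractions on SDS-PAGE. Pool the clean fractions and dialyze them into your assay buffer.
7. Measure absorbance at 280 nm against that buffer, calculate the concentration from the extinction coefficient, and confirm binding to GFP.

A straw tint is ordinary in a crude bacterial extract and should leave in the flow-through and wash. If extra bands remain or you suspect aggregates, finish with size exclusion chromatography.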